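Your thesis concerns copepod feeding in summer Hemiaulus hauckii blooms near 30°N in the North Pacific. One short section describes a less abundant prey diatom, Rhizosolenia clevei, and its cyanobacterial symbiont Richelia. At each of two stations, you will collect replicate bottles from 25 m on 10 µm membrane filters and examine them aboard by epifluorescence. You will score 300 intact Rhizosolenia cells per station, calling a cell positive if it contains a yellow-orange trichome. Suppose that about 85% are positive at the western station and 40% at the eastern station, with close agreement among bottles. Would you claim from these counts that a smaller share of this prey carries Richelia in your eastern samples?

Counting error is not a serious objection. With 300 cells per station, the 45-point gap has a standard error of about 3.5 points. Cells in chains are not fully independent, but even a severalfold reduction in effective sample size leaves the difference standing, and the agreement among bottles argues against one odd patch or filter.

The label deserves more thought, because yellow-orange fluorescence reports phycoerythrin rather than Richelia itself. Synechococcus and Crocosphaera carry it too, but they do not form trichomes, and Trichodesmium filaments are much larger. The surrounding Hemiaulus bloom brings its own Richelia, and the membrane will deposit these alongside the cells being scored. However, a positive requires a trichome within a large, recognisable host, typically near its apex. Chance overlap with a Hemiaulus chain would hardly mimic that in nearly half the cells.

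False negatives in the east are the other possibility. Pigment content varies with light and physiological state, but both collections come from 25 m, and the score records the presence of a whole filament rather than its brightness. Examination aboard avoids prolonged storage, while the host's red chlorophyll fluorescence is readily distinguished from the symbiont's. Nothing stated suggests that half the eastern symbionts would become invisible.

Filtration can break long diatoms and release their trichomes, but scoring only intact cells deals with that directly. The 10 µm pores may pass free filaments, which are irrelevant to this fraction, while retaining these long hosts. Nor is the result biologically suspect, since host division can outpace the symbiont and leave uninhabited cells. Two stations cannot establish a regional gradient, but the proposed statement concerns only the samples.

Yes, I would make the claim as worded: a smaller share of intact Rhizosolenia clevei carried Richelia in the eastern samples, about 40% against 85%. I am confident that these counts support it, and I would request no additional work.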